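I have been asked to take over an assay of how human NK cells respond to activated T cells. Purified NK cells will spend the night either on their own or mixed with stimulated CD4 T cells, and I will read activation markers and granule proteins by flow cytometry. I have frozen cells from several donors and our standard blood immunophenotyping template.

What will tell me tomorrow that an event is an NK cell? The template says it must lack CD3 and CD4. But NK cells pick up CD3 from activated T cells and can turn CD4-dim in co-culture, so I would be discarding some of them, probably the very responders I want.

I need to mark them while they are still separate. I'll check purity, since stray T cells would be marked too, then give them 5 µM CFSE for 10–15 minutes at room temperature, quench and wash well. One labelled batch goes into both arms. Unlabelled NK cells will control for dye effects, and T-only wells will help place the boundary. Any FITC antibody has to move.

After an EDTA harvest, my denominator will be live, single, CFSE-positive cells, including CD3-positive and CD4-dim ones. I'll verify CD56 and watch for conjugates, which show wide pulses and full T cell brightness.

The size of the overnight loss isn't well established, so I'll record what fraction the template would have rejected for each donor.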